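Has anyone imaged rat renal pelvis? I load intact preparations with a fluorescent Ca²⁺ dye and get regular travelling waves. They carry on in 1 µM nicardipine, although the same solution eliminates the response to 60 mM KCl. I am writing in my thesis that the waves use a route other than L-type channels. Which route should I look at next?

First run full concentration series of both nicardipine and isradipine, with the selective T-type blocker TTA-A2 and time-matched vehicle in parallel preparations. You haven't excluded L-type channels yet.

In mouse pelvis, these two dihydropyridines can disagree completely at 1 µM, with nicardipine preserving frequency and propagation and isradipine silencing the signal. Cav1.3's low sensitivity might explain the former, and T-type inhibition might contribute to the latter. Your KCl control confirms active drug, but depolarisation enhances the block, so spontaneous activity may escape it.

Cover 1 nM to 10 µM by factors of ten, with a ten-minute wait before each five-minute movie. Compare per-rat averages of frequency, amplitude and travel distance, keeping proximal and distal measurements apart, and check for residual contractions.

If both drugs inhibit at submicromolar levels, that favours L-type dependence. If just isradipine does, write "isradipine-sensitive" and list Cav1.3, T-type channels or both as candidates. TTA-A2 tests for a T-type role without revealing isradipine's target. The mouse evidence is sparse and rats may differ, which this comparison will let you check.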